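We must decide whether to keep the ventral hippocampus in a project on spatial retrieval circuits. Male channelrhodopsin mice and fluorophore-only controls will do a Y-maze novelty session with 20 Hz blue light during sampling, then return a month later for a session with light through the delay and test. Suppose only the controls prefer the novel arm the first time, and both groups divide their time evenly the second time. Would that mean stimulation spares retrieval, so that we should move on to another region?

It would not, as follows from how the score arises.

Let N and F be time in the novel and familiar arms. The score is P = 100N/(N + F), so indifference gives 50.

Write the control mean as 50 + m. If stimulation removes a fraction f of that preference, the opsin mean is 50 + (1 − f)m. The group difference is therefore fm.

Concluding that f is zero from a zero difference requires a positive m. Yet in a repeat session with this delay-and-test light, opsin-free mice score at chance. The light is probably responsible, or less likely the retesting. With m = 0, every f predicts identical data.

Required group size scales as 1/(fm)², so no number of mice helps. Substituting the sample-phase m only promises power you lack.

You need m under the intended conditions. Pilot tethered, opsin-free mice with the laser on and off, matching the schedule and maze history. Proceed only if light-on mice clearly exceed 50, and calculate power from their margin. Otherwise, redesign.

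Report your supposed second session as a failed assay, and keep the region on your list.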